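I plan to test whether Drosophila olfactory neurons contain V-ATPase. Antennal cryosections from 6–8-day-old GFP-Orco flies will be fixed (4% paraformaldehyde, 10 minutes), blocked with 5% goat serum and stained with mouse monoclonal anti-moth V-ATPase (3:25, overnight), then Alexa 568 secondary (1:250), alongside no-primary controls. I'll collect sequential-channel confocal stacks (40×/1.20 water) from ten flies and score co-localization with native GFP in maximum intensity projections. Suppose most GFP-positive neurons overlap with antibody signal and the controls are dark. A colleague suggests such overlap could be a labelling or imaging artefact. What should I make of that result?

Sequential acquisition makes bleed-through unlikely, and dark no-primary controls argue against autofluorescence and nonspecific secondary binding. Neither establishes which cell holds the signal.

That matters in the antenna, where olfactory neurons are closely wrapped by support cells. Those cells transport ions into the sensillum lymph and are expected to carry abundant V-ATPase. A maximum intensity projection discards depth, so a stained support cell above or below a neuron will appear to overlap it. You could get this result in all ten flies even if the neurons were unstained.

Go back to the individual optical sections and orthogonal views, and look for antibody signal inside the neuronal cell bodies across consecutive planes. Signal at the rim will remain ambiguous, because adjacent membranes are closer than confocal resolution. A support-cell marker would help, and neuron-specific knockdown of the target subunit would test both cellular origin and antibody specificity.

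Your colleague's concern is justified. The projections place immunoreactivity in or near the neurons, but do not establish that the neurons contain V-ATPase.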